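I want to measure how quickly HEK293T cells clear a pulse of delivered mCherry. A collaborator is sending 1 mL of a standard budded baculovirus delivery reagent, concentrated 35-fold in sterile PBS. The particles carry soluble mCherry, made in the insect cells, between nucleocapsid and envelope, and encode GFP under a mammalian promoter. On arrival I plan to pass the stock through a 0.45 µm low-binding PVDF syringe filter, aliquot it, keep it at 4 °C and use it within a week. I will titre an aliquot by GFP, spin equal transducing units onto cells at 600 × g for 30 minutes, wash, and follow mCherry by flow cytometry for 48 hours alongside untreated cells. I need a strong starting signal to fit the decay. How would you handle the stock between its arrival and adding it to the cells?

Your starting signal depends on how much mCherry the particles hold, whereas your titre counts particles that deliver a working GFP gene. Those quantities can come apart. The genome is packed inside the nucleocapsid, but the soluble protein is retained only by a loose, fragile envelope, so each handling step has to be judged by what it does to that envelope.

A few days in PBS at 4 °C, in the dark, should be tolerable and avoids freezing damage. Spinning onto cells at 600 × g is gentle too. Low-binding PVDF should adsorb little protein, and a single virion, roughly 60 by 300 nm, can pass a 0.45 µm pore. However, a stock concentrated 35-fold is likely to contain clumps, along with insect cell vesicles that may also carry mCherry. The filter would retain the larger material, and as it clogged, you would force the rest through narrowing channels under rising pressure. That could tear envelopes and spill their contents. Its dead volume would also take a noticeable share of your single millilitre.

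Would titring afterwards put this right? It would compensate for lost infectious particles, while the stock lasted, but not for less mCherry per transducing unit. Released protein would mostly disappear in your wash. You could then see respectable GFP expression after a red pulse barely above autofluorescence. With HEK293T division alone diluting that pulse about fourfold over 48 hours, there would be little range left for fitting clearance.

Against that risk, filtration buys you little. The material comes in sterile PBS, a 0.45 µm membrane would not guarantee sterility anyway, and uneven uptake from a few clumps is easier to live with than a missing signal. I cannot say how large the loss would be, but you have little stock to spend finding out.

I would leave out the filter. Resuspend by gentle inversion, aliquot aseptically, refrigerate and use it early in the week. When you titre, read one extra well for mCherry just after washing to confirm that your dose is bright enough.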